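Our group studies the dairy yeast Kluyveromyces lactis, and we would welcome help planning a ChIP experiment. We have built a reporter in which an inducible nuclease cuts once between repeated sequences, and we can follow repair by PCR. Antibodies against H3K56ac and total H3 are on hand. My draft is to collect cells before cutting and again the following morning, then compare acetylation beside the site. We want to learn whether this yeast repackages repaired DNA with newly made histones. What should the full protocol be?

Your draft could show no change even if new histones cover the site. In Saccharomyces cerevisiae, sirtuins appear to deacetylate H3K56 so soon after deposition that a local increase emerges only when they are inhibited, and then only briefly. An active checkpoint does not ensure that the mark survives. The evidence is confined to one break system and removal is inferred from the inhibitor's effect, so treat this as something to test in K. lactis.

1. Establish inhibition. Begin with 25 mM nicotinamide, the S. cerevisiae dose, and check viability and bulk H3K56ac by immunoblot.
2. Divide each culture into treated and untreated halves. Add the drug before reassembly can start and keep it present through the final sample. This comparison matters most.
3. Measure cutting and repair in both halves. Keep your uncut sample, but replace the overnight endpoint with closely spaced harvests before, during and just after the appearance of product.
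4. Precipitate H3K56ac and total H3 from the same chromatin. Quantify a locus that is never cut and a site about 0.6 kb from the break, checking that your amplicon survives in the repair product.
5. Work out R = (H3K56ac IP/input)/(H3 IP/input), and express it relative to the value before cutting. Graph each locus on its own, because nicotinamide may shift acetylation throughout the genome.
6. Monitor Rad53 phosphorylation in both halves to detect any drug effect on the checkpoint.
7. Repeat with independent cultures to establish the height and timing of any peak.

A passing increase at the treated break, with nothing comparable in untreated cells or at the control locus, supports deposition followed by quick deacetylation. Decide whether chromatin was rebuilt from the fall and return of total H3.

If both traces stay level, recheck inhibitor activity, test antibody specificity in an rtt109 deletion, and consider whether transcription through the reporter creates enough background acetylation to mask a small gain.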